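When do two jars with the same label hold the same thing?

Cereal chemists have reason to ask. They measure resistant starch by digesting wholemeal flour and seeing what survives. Enzyme lots of equal stated activity can give very different answers, shifting some flours more than others, possibly because something in the flour hinders certain lots.

Microbiologists meet the problem in lactoferrin, a protein from milk that restrains yeasts. A dairy powder can far outperform a pure preparation that binds iron about as well, probably because it carries potent fragments. In both fields, the outcome turns on something that the specification never covered.

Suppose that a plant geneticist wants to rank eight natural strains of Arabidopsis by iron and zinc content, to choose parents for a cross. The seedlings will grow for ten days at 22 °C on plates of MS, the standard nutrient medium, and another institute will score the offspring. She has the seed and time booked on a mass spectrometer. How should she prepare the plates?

Her project relies on one name meaning one thing in two places. Where sources differ in unstated ways, and samples respond unequally, even a ranking can shift. Her medium corresponds to the enzyme and her strains to the flours, so she could choose parents whose contrast disappears at the other institute.

Here, though, one culprit has been identified. Ready-mixed MS can contain citrate, a metal-binding compound missing from the original recipe, and one product has 50 µM. It can reduce seedling iron and create zinc differences between genotypes. Whether her strains respond needs checking.

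She should make MS from individual salts, split the batch, and add 0, 50 and 100 µM citrate at pH 5.7. She should then grow every strain on each, in at least three replicates, choose parents from those results, and send the exact recipe along with the seed.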